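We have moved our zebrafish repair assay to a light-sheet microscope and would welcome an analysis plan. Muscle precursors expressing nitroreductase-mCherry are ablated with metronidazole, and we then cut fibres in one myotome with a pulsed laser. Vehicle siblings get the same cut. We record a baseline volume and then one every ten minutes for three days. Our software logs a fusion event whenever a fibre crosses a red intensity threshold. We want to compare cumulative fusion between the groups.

Change what the software accepts as fusion. After ablation, injured fibres can turn red temporarily, probably by taking up mCherry freed from dead cells. A cumulative counter would keep each of these forever and make the ablation look weaker than it was. Vehicle cuts cannot supply a correction, because they lack that source of mCherry.

Export an intensity trace for each fibre, keeping acquisition settings constant, and remove fibres already red at baseline. Flag and exclude traces that rise within hours and then decline, where this occurs only at cuts in ablated fish. Retain sustained rises beginning around one to two days, adjusting that window to your vehicle larvae. Rebuild the cumulative curves from these and report how many you removed.

Your frame rate lets you verify doubtful events. A real fusion shows an identifiable mononucleate cell joining the fibre as red spreads along it. Reject and tally rapidly moving, debris-laden phagocytes.

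Uptake has not been demonstrated directly, so call it probable, and confirm the pattern for your laser wounds by comparing cut and uncut myotomes in both groups.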